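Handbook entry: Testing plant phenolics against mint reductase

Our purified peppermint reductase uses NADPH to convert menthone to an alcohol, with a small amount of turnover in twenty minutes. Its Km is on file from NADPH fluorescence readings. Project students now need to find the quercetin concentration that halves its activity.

Fluorescence rates come from subtracting an enzyme-free blank's slope from the reaction's slope. Quercetin slows an already slow reaction and can dim NADPH, so blanks may fade faster than reactions, giving negative rates despite a sound Km. Recalibrating NADPH at each dose cannot change that sign. Measure the alcohol instead.

1. Confirm that one product forms, so its peak represents turnover.
2. Run a pilot time course, because endpoint rates require linear accumulation.
3. Incubate triplicate quercetin dilutions with menthone slightly below Km. Include solvent controls to define full activity and enzyme-free blanks with quercetin to reveal background.
4. Stop with cold acetonitrile after equal intervals, then add an internal standard to track extraction losses.
5. Extract and quantify by GC-MS against authentic product, because this readout is unaffected by dimming.
6. Calculate v = [product]/time and fit percent of control = 100/[1 + ([I]/IC50)^h], where h is the slope factor.

Support for this approach comes from one steroid enzyme system. Check yours by taking both readouts from the same wells. Fluorescence may serve if inhibited slopes clearly exceed matched blanks.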